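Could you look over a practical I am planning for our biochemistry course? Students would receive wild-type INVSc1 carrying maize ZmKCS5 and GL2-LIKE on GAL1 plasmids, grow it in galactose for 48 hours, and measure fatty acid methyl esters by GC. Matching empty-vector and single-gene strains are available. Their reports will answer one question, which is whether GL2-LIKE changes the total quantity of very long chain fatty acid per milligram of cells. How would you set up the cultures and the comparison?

Induce all four strains side by side with your existing GAL1 protocol, so that the pair and its controls get the same galactose medium and the same 48 hours.

That protocol causes trouble when the question is whether chains get longer. It leaves this pair at the host's 28:0 limit, whereas expression from GPD for 72 hours in glucose gives 30:0. Your students are asking only about total quantity, and GAL1 in wild-type INVSc1 shows that effect well. Expect roughly a doubling, so there is nothing to gain from recloning.

Give each group independent cultures of the four strains, kept under selection at 30°C. Have them dry and weigh the cells, add a known amount of internal standard, and prepare the methyl esters. They should convert the very long chain peaks to amounts, add them up, and divide by dry weight. The empty-vector and GL2-LIKE-only strains show what happens without the plant synthase. Then pool the class values and have the students answer their question by comparing the pair with ZmKCS5 alone.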